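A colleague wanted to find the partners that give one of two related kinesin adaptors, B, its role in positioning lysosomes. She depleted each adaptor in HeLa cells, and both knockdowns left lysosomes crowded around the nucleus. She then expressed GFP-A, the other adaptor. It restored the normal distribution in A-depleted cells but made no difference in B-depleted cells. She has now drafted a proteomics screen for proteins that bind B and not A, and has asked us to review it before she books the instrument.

Repeat the rescue of B-depleted cells with untagged A before booking the screen. Her plan assumes that A cannot do B's job, but she has tested only GFP-A. A tag can lower activity or obstruct a partner, leaving enough function for a protein's own role and too little for its relative's. Full self-rescue, even in the same lysosome assay, does not exclude this. If native A can substitute, discarding shared partners could remove the very proteins she wants.

She should first build knockdown-resistant, untagged A and B in a vector that produces GFP separately. Into each knockdown she should introduce marker alone, A, B or the existing fusion, with control cells run in parallel. An immunoblot against A will show whether its two forms reach similar levels, which matters because a lower dose can look like a tag effect. She should then score lysosome position in green cells, comparing every rescue with both the unrescued knockdown and the controls.

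The outcome decides the screen. If untagged A corrects B depletion while GFP-A fails, A can substitute at that expression level, and shared partners belong on her candidate list. If untagged A is adequately expressed and corrects its own depletion, yet fails where B succeeds, she has evidence of a B-specific function and good reason to proceed. Either verdict covers only A replacing B in lysosome positioning. The reverse swap and other phenotypes need their own comparisons.

Her original reading may hold, since tagged and untagged proteins often agree and there is too little evidence to say how often they differ. Until she checks, the proposal should say that GFP-A rescued loss of A but not loss of B, and that substitution by native A is untested.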